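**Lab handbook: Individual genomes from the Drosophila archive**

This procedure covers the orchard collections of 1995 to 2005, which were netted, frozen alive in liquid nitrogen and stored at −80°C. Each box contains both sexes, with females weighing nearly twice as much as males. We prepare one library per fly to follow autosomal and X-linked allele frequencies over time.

Among tiny insects air-dried on pins a century or more ago, larger females can give weaker libraries than 1 mg males, possibly because they decay longer while drying. Findings on that vary between labs. These flies were frozen alive and had no drying period, so select and budget in the ordinary way.

1. Choose females when available. They generally provide more DNA and carry two X chromosomes, which benefits this project.
2. Keep flies on dry ice until lysis, because thawing lets nucleases act.
3. Use the standard single-fly extraction, then measure yield and fragment size to catch any handling damage.
4. Pool libraries at equal molarity and use the usual read length, since the DNA should be long enough for normal inserts.
5. Keep the routine allowance for repeats without weighting it by sex, because nothing in this storage history puts females at extra risk.
6. Check mapping, duplication and autosomal coverage in the first run, by box and by sex if both were used. This confirms the assumption and shows which individual libraries need more reads.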